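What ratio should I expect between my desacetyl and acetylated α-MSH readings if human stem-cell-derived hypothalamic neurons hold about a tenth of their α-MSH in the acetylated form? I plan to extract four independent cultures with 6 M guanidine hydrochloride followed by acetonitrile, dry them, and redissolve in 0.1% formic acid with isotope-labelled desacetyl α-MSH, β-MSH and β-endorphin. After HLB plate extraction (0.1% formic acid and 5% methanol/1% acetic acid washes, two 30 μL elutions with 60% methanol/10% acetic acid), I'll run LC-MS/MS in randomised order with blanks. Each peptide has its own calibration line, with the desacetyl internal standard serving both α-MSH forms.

Consider an α-MSH molecule sitting in a secretory granule. When guanidine arrives, the enzymes that could cleave or acetylate it are rapidly denatured. Its N-terminal acetyl group, if it has one, is a stable amide that survives acetonitrile, drying and dilute acid. It could stick to the tube or have its methionine oxidised before the internal standard arrives, but both forms have the same sequence and should suffer similarly. That would lower the absolute amounts much more than it would move their ratio.

On the HLB plate, the acetylated molecule has one fewer positive charge and is slightly more hydrophobic, so it could be left behind in a way that the desacetyl standard wouldn't track. To turn 9:1 into 18:1, though, its recovery would have to be half that of its partner. Both should stay bound in 5% methanol, and two elutions with 60% methanol and 10% acetic acid should release these short, cationic peptides similarly. A twofold difference is unlikely.

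In the electrospray source, the two forms may ionise differently, but their separate calibration lines account for that. Differences in matrix suppression could leave a modest bias, which I wouldn't expect to change the picture after cleanup.

You should expect a desacetyl-to-acetylated ratio of about 9:1 in the calibrated molar concentrations, with acetylated α-MSH making up roughly 10% of their sum. The raw peak areas needn't show the same ratio.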